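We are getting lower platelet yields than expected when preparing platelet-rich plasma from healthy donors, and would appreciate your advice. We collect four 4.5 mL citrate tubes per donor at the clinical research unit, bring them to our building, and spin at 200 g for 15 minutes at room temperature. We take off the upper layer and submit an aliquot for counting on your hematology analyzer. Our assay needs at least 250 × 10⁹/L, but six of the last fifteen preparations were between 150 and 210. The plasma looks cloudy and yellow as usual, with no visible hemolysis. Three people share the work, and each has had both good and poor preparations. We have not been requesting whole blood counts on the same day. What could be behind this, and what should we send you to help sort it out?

My first suspect is a spin that is slightly too long, which would particularly affect donors with lower starting counts. Try 200 g for 10 minutes with the brake off, checking that the setting is g rather than rpm.

Clumping in transit or while waiting is next. Keep tubes off any rotator, since even gentle continuous mixing clumps platelets in citrated blood. Carry them upright at room temperature, rest them 15 minutes, and spin within an hour. Harvest consistently to just above the buffy coat, and mix gently before aliquoting.

Please send a same-draw EDTA tube, citrated whole blood after transport, and PRP from paired 10 and 15 minute spins, with volumes and times. Low EDTA counts implicate the donor, citrate clumps implicate handling, and low PRP alone implicates spinning or harvesting. Label the PRP so we use a suitable mode.

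If yields stay low, try 150 g or prescreen donors.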